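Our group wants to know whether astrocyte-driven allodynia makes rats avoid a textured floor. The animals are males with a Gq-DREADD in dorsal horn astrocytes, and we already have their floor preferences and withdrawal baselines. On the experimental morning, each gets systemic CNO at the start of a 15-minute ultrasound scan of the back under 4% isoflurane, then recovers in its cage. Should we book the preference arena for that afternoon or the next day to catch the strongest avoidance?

Separate the scan from the injection before you book anything. With this timetable, I would predict thresholds close to baseline that afternoon and on the following days, leaving no allodynia to drive avoidance.

What the cord receives as astrocytes become active appears to set the outcome. Aβ input from walking and touch favors potentiation of nociceptive synapses, whereas activation without it favors depression. Walking around later does not seem to make up for it, and you cannot count on the probe supplying suitable input. Nor should you expect analgesia just because synapses are depressed.

Here is how I would proceed.

1. Scan on a different day, and accustom the rats to injection handling.
2. Give CNO at 3 mg/kg intraperitoneally while they are conscious, then put them down to move freely. Treat every rat alike and log activity for 15 minutes or longer.
3. If dosing during the scan is essential, keep it as an extra condition, injecting through a previously placed cannula. The awake rats are its positive control. Give CNO to control-vector animals in both conditions, but remember that equal anesthesia cannot bring back a missing effect.
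4. In a pilot, take withdrawal thresholds near 1.5, 4.5, 24 and 48 hours. For each condition, compute (mean DREADD change from baseline) − (mean control change from baseline). Compare the conditions, and base your final numbers on the observed spread.
5. Schedule the arena when the awake deficit is greatest, probably on the dosing day, since it wears off in about two days.

If thresholds stay flat, verify expression and the awake response before interpreting floor choice. A 90-minute c-Fos stain can help, because anesthetized dosing should label more Pax2-positive cells and fewer presumed excitatory neurons.

The evidence is narrow, and the role of touch is inferred mostly from electrophysiology. Lighter or shorter anesthesia is untested, so check any such compromise against the awake group.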